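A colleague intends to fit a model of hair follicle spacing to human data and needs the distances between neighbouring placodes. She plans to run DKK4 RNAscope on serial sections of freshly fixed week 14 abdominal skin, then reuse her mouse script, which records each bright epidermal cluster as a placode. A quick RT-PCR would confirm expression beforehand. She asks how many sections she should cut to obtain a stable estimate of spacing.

The marker has to change before the number of sections matters. Placodes in uncultured week 14 human torso give essentially no DKK4 RNAscope signal, so the script would find nothing or measure distances between specks of background. Her preliminary PCR would give false reassurance, because this skin yields a band without staining in situ.

She should take the coordinates from EDAR, which does mark human placodes. FGF20 or SHH would also serve. KRT17 is no substitute, as human placodes lack the enrichment seen in mouse.

If the model also needs a DKK4 measurement, she should co-stain it with EDAR, include a negative control probe and expect a blank. She can verify the probe on living pieces of the same specimen, starting with the treatment that works in week 12 scalp: about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control. Explant signal must stay out of the native map, and a blank would not prove that DKK4 has no function.

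I recommend switching the script to EDAR and setting the section number from an EDAR pilot.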